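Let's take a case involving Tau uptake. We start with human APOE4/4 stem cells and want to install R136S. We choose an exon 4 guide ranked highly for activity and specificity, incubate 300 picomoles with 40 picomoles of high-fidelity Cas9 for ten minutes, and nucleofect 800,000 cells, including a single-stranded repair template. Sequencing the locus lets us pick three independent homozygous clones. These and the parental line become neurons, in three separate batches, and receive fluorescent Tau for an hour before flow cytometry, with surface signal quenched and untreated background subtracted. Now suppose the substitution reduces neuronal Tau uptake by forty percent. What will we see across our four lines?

Let's start with what our methods assume. Flow cytometry was built for round cells in suspension, whereas our neurons lose most of their processes when we dissociate them. We therefore measure mainly Tau in cell bodies. That lowers the signal, but a similar fractional loss in every line cancels in the ratio. To erase a forty percent reduction, edited neurons would have to retain about 1.7 times the parental share of their Tau, and we have no reason to expect that.

Next, calling a clone homozygous by sequencing assumes that both alleles amplify. That usually holds for unedited DNA, but Cas9 can delete a primer site, leaving one edited allele looking like two. This is common enough in stem cells to merit a copy-number check. Still, such a clone would make only R136S protein, perhaps less of it, and no unmodified APOE4. Its effect size might shift, but we would hardly expect a return to parental uptake.

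Could cuts elsewhere mislead us? We have a specific guide and a high-fidelity enzyme delivered as a short-lived complex. An off-target mutation would have to arise and substantially alter Tau uptake just to produce one odd clone. To distort the whole result, it would have to recur in three independent clones, which is very unlikely.

So, given the effect we have supposed, we expect all three edited lines to show roughly sixty percent of the parental line's background-subtracted Tau fluorescence. They will scatter somewhat between clones and batches, but should group together below the APOE4/4 parent.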